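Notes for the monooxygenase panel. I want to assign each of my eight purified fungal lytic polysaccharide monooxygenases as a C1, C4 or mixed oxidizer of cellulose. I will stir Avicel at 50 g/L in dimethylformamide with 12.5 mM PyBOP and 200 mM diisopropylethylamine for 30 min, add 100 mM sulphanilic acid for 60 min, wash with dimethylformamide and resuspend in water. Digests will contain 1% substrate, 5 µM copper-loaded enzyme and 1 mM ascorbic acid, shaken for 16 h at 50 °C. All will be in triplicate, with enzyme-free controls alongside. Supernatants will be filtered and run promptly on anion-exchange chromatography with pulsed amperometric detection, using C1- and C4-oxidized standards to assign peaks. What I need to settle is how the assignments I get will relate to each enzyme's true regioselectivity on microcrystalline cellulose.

The obvious reading is that the products will report each enzyme's regioselectivity directly. Aldonic acids mean C1 oxidation, peaks matching the C4 standards mean C4 oxidation, and both series together mean a mixed oxidizer. Native cello-oligosaccharides alone do not assign a position, and only peaks above the enzyme-free controls count.

What could undo this is that the enzymes will see chemically treated Avicel. If blocking covered the crystalline faces or changed their packing, it might prevent binding or shift how the copper sits over the glycosidic bond. The enzyme-free controls would not reveal that.

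However, it would take widespread modification, and this chemistry has few targets. PyBOP activates carboxyl groups, which are scarce in Avicel, very roughly one per several hundred glucose units or fewer. Ordinary hydroxyls should be left largely untouched. The reagent is also limited, at 12.5 mM against about 310 mM glucose units. Ninety minutes in dimethylformamide will neither dissolve cellulose nor rearrange its crystal lattice, and the soluble reagents are washed out. Each enzyme binds a patch only several glucose units long, so most sites will still be ordinary cellulose.

The choice between C1 and C4 is set mainly by how the enzyme's binding face positions its copper on that patch. An occasional sulphonated cap might obstruct a site or change the yield a little, but it offers no plausible way to redirect oxidation across the remaining surface. My assignments depend on which product series appear, so a modest change in yield will not alter them. C4 products partly degrade in the alkaline eluent, but the standards do likewise and still identify them.

The straightforward reading holds. My C1, C4 and mixed assignments should match the enzymes' true regioselectivities on microcrystalline cellulose, and I can run the panel as planned.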